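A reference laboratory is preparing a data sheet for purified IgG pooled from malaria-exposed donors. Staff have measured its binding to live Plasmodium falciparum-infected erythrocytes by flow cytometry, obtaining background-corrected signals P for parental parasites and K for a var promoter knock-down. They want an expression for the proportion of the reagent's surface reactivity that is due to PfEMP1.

Quoting (P − K)/P would count leftover PfEMP1 as other antigens. Write P = A + B, for PfEMP1 and other binding. Then K = L + B, where leftover binding L may be half of K.

Trypsin at 10 µg/mL for 15 minutes at 37 °C removes sensitive PfEMP1 while reportedly sparing RIFINs, unlike 1 mg/mL. Treated knock-down cells, or an untreated SBP1 knockout, thus give T ≈ B, so **A/P ≈ (P − T)/P**.

Validation is limited, so confirm a dose plateau and blot for RIFIN and STEVOR survival.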